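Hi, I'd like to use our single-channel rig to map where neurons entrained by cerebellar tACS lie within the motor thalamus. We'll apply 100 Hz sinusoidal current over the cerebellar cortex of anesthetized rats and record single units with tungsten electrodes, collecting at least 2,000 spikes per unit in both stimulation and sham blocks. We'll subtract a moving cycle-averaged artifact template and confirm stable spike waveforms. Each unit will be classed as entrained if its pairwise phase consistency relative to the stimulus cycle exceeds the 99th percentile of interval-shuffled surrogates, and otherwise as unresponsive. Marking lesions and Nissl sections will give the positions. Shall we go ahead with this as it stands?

Let's start with whether we can believe a positive. Residual artifact could modulate spike detection, but template subtraction and stable waveforms make that unlikely for well-isolated units. Bursting under anesthesia can inflate apparent locking, but the shuffled surrogates retain the short intervals and absorb much of that effect. Sensitivity is also good, since 2,000 roughly independent spikes let us detect a vector strength of about 0.05.

The map also depends on the negatives, though. To call a unit unresponsive, we need entrainment to produce phase clustering, and we need that clustering to favor one side of the cycle. Pairwise phase consistency averages the cosine of phase differences, so two equal peaks half a cycle apart give essentially zero, however sharp they are and however many spikes we collect.

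Could this circuit produce such peaks? The cerebellar cortex is folded, and Purkinje cells on opposite walls of a folium point in opposite directions. A field that depolarizes one group hyperpolarizes the other, so they can fire on alternate half-cycles. Their outputs converge in the deep nuclei, whose outputs converge again in the thalamus. Where the two drives are balanced, the 100 Hz components cancel while the 200 Hz components add. Synaptic filtering will weaken that faster rhythm, but cerebellothalamic inputs are large and fast, so we can't assume it disappears.

We don't know how common such units are. However, the projection is topographic, so the balance could vary with position, and we could draw an unresponsive zone over tightly locked neurons. Neither the sham blocks nor the histology would expose that mistake.

So we should change the classification before going ahead. We can keep the recordings as planned, but calculate phase consistency at both 100 and 200 Hz, compare the larger value with the same maximum in each surrogate, and map which frequency each unit follows. Units failing that test should be labeled as having no detected locking, since their firing rates may still respond.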